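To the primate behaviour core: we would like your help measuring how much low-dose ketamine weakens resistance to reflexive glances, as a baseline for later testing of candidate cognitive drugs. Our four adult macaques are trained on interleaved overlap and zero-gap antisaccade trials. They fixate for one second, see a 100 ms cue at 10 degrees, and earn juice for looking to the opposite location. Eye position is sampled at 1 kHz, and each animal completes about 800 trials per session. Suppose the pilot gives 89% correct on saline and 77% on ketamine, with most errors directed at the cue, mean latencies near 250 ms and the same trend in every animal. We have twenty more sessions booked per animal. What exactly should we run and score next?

Your pilot shows errors rising from 11% to 23%, mostly toward the cue, in all four animals. The straightforward next step is to repeat the task and treat that difference as weakened resistance to reflexive glances.

If that baseline later proved misleading, what would be the cause? Sampling at 1 kHz leaves little timing error, and 800 trials per session make counting noise small. Ketamine can cause gaze drift, but low doses should not obscure the direction of a 10 degree saccade.

A more serious possibility is that two kinds of error are being counted together. A saccade launched roughly 100 ms after the cue can be captured before the voluntary plan is ready. One launched toward the cue after 250 ms more probably reflects losing the rule or disengaging, although results on this timing differ between labs, and reflex-like errors can come well after 100 ms. Ketamine could plausibly cause either, and both land in the same place. Your mean latency suggests that many responses come after capture should have passed, so the whole twelve-point loss could be lapses. A candidate drug that restored engagement would then appear to restore inhibition.

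We can separate these by plotting accuracy against the time from cue onset to saccade onset. Accuracy should begin at chance, dip as the cue captures the eyes, and recover to a plateau. Weaker resistance should deepen or prolong the dip, whereas lapses should lower the plateau. Overlap and zero-gap trials will probably supply too few early responses to define that curve. Releasing fixation before the cue, with a response deadline, should supply them.

I would interleave your existing trials with a majority of variable-gap trials, using gaps of about 50 to 250 ms and a deadline near 450 ms from fixation offset on those trials. Spend four sessions per animal on training, then eight on saline and eight on ketamine in randomized, well-spaced pairs, at a fixed dose and time after injection. Fit each animal's curves, taking recovery time relative to its own plateau as the primary score and reporting dip depth and late errors separately. Check during training that the 80 to 180 ms range is well populated. I am confident the distinction matters, but unsure which component ketamine will change most.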